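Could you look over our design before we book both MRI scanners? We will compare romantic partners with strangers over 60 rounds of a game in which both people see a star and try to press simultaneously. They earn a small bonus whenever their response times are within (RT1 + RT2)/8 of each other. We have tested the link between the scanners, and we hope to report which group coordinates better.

A quick comparison of wins would credit coordination to pairs who merely raced, because speeded reactions tend to coincide anyway. Change the payoff before scanning.

Replace each RT below 1.6 seconds with A = (exp(RT) − 1)/2.5, keeping A = RT for the rest. Pay only when the untransformed gap is less than (A1 + A2)/8. Say, "The task is harder if you respond fast," and disclose neither the curve nor its breakpoint.

This has not worked uniformly across labs, so confirm outside the scanners that racing earns less than trying to coordinate.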